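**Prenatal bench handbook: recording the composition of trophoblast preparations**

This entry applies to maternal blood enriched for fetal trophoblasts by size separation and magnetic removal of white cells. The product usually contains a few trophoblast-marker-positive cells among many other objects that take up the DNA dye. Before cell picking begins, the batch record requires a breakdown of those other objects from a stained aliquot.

1. Include fluorescent concanavalin A to reveal bare nuclei. They escape depletion and surface antibodies, and may greatly outnumber erythroblasts.
2. Choose its cutoff by comparing isolated nuclei with whole cells, because cell surfaces bind it too.
3. Record lectin-positive objects as bare nuclei only when trophoblast markers, CD45/CD16, glycophorin A and continuous CD41 are absent. The last three identify leukocytes, erythroblasts and megakaryocytes, which should explain most remaining background.
4. Check for missing cytoplasm in brightfield, since this approach is borrowed from limited cancer work. The stain cannot distinguish fetal from maternal nuclei.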